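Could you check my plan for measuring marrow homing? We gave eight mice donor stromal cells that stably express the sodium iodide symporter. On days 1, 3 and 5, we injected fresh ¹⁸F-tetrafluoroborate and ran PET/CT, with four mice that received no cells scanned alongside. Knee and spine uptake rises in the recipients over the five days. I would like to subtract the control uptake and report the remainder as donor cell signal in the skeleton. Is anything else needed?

Your images arise when living cells expressing the reporter take up freshly injected tracer. Rising bone signal misleads when cells are preloaded with ⁸⁹Zr-oxine, because dying cells release metal that settles in bone. That calls for deferoxamine before injection and throughout imaging, or deferiprone for ⁶⁸Ga. Your cells carry no radiometal to release, so a chelator has nothing to remove. Go ahead as planned. Use the same uptake time and regions in every mouse, subtract the mean control uptake for each day, and report the difference with its uncertainty.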